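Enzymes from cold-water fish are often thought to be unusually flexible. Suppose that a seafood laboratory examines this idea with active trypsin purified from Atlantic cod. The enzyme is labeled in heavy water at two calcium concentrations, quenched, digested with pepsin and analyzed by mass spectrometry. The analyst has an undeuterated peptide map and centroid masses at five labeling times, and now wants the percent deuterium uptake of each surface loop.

A hasty analysis may leave some loops with no back-exchange correction. The usual fully deuterated control assumes that guanidine stops the enzyme instantly, but molecules that are still active may cut those already unfolded. For trypsin, peptides containing lysine or arginine would disappear, and no adjustment of the quench could restore them.

Prepare the control twice. Saturate one portion of folded enzyme with a tight-binding active-site inhibitor and confirm inhibition by assay. Give the other portion solvent alone. Incubate both for about three hours at 25 °C in 6 M deuterated guanidine with reductant, matching the deuterium fraction used for labeling, and process them like the samples.

Percent uptake is 100 × (m − m0)/(mFD − m0), using the labeled, undeuterated and fully deuterated centroids, respectively. Take mFD from the inhibited portion for vulnerable peptides. A covalent inhibitor can hide the catalytic peptide, so take that value from the uninhibited portion if the peptide survives.

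The evidence is qualitative and concerns a different protease. Judge your own enzyme by whether inhibitor rescues the missing peptides.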